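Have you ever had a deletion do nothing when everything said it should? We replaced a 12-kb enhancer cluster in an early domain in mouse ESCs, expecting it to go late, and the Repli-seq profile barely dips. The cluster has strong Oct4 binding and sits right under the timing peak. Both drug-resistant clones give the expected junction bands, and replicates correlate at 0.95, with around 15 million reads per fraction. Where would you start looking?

I'd start by checking whether a wild-type allele is still there. Junction bands show that one allele was targeted, and drug selection usually gives heterozygotes, so an intact early copy could be masking the shift. Run a PCR inside the deleted 12 kb, with parental DNA as the control, then measure copy number by qPCR or ddPCR. If a copy remains, retarget it with flanking Cas9 guides. In a hybrid line, splitting your existing reads by SNP may reveal the effect straight away.

Next comes the cassette. You replaced the cluster with an active transcription unit, so check its promoter by sequence. Mouse PGK and CAG can advance timing, probably through transcription, and may help keep your region early. Human PGK rarely does so unless it drives a long transcript. The effect depends on the locus, so if the cassette is still in, excise it or make a clean deletion, then profile again.

If a clean homozygous deletion stays early, redundancy is the likely answer. An early domain such as Dppa2/4 can need several control elements removed to go fully late, because each partly covers for the others. Look for other Oct4, Sox2 and Nanog sites with strong H3K27ac that contact your cluster, and delete them in combination.

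Your depth and replicates are fine, so I wouldn't sequence more. Do plot mutant minus parent for each clone, though. A shared dip that exceeds the variation in other early domains would suggest a real partial contribution.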